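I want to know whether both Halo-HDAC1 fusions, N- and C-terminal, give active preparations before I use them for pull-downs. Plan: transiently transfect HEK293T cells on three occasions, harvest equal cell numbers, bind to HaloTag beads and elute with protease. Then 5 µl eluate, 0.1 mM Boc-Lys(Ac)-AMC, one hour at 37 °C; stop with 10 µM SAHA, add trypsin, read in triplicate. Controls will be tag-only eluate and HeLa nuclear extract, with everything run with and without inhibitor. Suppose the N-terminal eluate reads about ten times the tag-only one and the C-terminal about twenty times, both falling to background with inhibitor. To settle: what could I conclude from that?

Let's start with what makes the signal. Trypsin releases AMC once the substrate's lysine has been deacetylated, so fluorescence should report deacetylase activity. Could protease carryover or something fluorescent in the eluate imitate that? It would have to be ten to twenty times stronger in the fusion samples than in the identically treated tag-only sample, and also disappear with SAHA. That isn't credible, so we have real, inhibitor-sensitive activity.

Now we come to the twofold gap. We loaded equal volumes from equal cell numbers, which doesn't give us equal amounts of enzyme. Expression, capture and protease release could easily differ twofold between constructs, enough to explain the whole gap. That would undermine a claim that one fusion is intrinsically more active. But we are asking whether each preparation is active, and each clears its own controls by a wide margin however much protein it contains.

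We might also wonder whose activity it is, since HDAC1 associates with endogenous HDAC1 and HDAC2 in corepressor complexes. Those could supply some of the signal, and the tag-only control wouldn't capture them. For an inactive fusion to be hidden, they would have to supply essentially all of it, which is less likely with an overexpressed bait. Even then, the preparation would contain active deacetylase recovered through HDAC1. We would need a catalytically dead fusion only if we wanted to assign the activity to the tagged molecule itself.

So we can conclude that both fusions give active, SAHA-sensitive preparations, and we can go ahead with both for pull-downs. The C-terminal eluate has about twice the activity per microliter, but that doesn't show that it is the better enzyme or that both tags preserve the same partners. If we later want to rank them, we should quantify HDAC1 in the eluates and compare initial rates at matched amounts.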